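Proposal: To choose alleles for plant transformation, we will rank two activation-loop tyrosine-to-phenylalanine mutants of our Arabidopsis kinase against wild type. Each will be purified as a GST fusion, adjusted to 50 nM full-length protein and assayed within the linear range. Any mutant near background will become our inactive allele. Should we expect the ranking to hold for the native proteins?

Review: Unequal enzyme input is the usual objection, but matching full-length protein deals with that. My concern is that every variant is judged while joined to a large foreign domain. Such a load can leave a protein passing some tests while distorting the apparent cost of the next insult. In Toxoplasma, a kinase carrying a fluorescent degradation tag can already support gliding poorly, probably through bulk, so that destroying it seems to cost no further movement.

Here GST is the load and the substitution is the insult. The distortion could run the opposite way, making a workable enzyme look dead, and you would spend months raising plants with a misclassified allele.

One conservative activation-loop mutant can lose nearly all activity with GST yet retain it with MBP, although wild type tolerates both. The evidence is from a single kinase, and which tag is more faithful is unknown, so your ranking is provisional however well it replicates. Please prepare both mutants, wild type and a kinase-dead control under both tags, and assay tag-free portions too. Subtract the dead control's rate, normalise to wild type within each format, and designate an allele inactive only if it is consistently near zero.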